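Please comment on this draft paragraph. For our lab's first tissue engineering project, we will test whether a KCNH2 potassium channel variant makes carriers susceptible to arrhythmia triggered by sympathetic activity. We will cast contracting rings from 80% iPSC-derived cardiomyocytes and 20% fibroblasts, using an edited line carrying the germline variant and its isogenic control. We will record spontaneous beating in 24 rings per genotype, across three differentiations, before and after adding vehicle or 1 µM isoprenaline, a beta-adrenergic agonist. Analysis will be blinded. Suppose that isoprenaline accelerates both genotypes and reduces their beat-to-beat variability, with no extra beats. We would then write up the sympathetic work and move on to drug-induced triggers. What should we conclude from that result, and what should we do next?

Your proposed result would show that both genotypes respond to a beta-adrenergic agonist. Whether it closes the sympathetic question depends on whether a harmful variant could give the same recordings.

Bias and genetic background are unlikely explanations, given blinding, three differentiations and an isogenic control. Inadequate dosing also fails, since 1 µM is a strong stimulus and both genotypes accelerate. The readout is a more serious limit. Faster spontaneous beating is commonly more regular, and a repolarisation defect can exist without extra beats, so reduced variability is weak reassurance.

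Yet even perfect electrical recordings would leave a gap. Carriers have the variant in every cell, while your rings contain only cardiomyocytes and fibroblasts. Adding isoprenaline substitutes an identical stimulus for whatever each genotype's nerves would have delivered. As a matter of known physiology, KCNH2 is also expressed in neural and adrenal chromaffin tissue, and channels of this family restrain excitability. The variant could therefore make sympathetic neurons fire more readily and release more noradrenaline. If so, carriers could have sympathetically triggered arrhythmia while your rings behaved exactly as you describe. That mechanism is only a possibility for this variant, but I am confident that the present design cannot exclude it.

I would replace your closing plan with this wording: "Such a result would indicate that acute beta-adrenergic stimulation does not provoke extra beats in spontaneously beating rings without innervation. Susceptibility to sympathetic activity would remain unresolved, and we would next test the neuronal contribution."

For that test, differentiate sympathetic neurons from both existing lines and pair each with cardiomyocytes of each genotype. As this is your first tissue engineering project, flat co-cultures on multielectrode arrays would be more manageable than innervated rings, and would report repolarisation as well as rhythm. Stimulate the neurons and compare the four pairings. Abnormalities that follow variant neurons onto control muscle would implicate the nerves, while abnormalities confined to the double-variant pairing would suggest that both are needed.

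Write up the rings as an isoprenaline study, and do this co-culture before moving to drug-induced triggers.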